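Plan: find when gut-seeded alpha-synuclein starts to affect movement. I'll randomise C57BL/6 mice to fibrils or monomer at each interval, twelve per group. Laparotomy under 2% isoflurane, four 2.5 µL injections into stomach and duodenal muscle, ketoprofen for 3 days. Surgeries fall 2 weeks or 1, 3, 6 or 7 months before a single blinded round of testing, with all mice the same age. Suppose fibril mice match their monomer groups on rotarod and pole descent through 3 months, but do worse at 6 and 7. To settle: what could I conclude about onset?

The obvious reading is that motor impairment emerges between 3 and 6 months after seeding. Unequal recovery from laparotomy could undo that if I were simply comparing fibril groups across intervals. However, each has a monomer group with the same operation, analgesia, recovery time and testing age, so surgical effects are shared within each comparison. Lingering soreness should also be worst at 2 weeks, whereas the deficit appears months after healing. I'll estimate the fibril-minus-monomer difference at each interval and test the treatment-by-interval interaction. The reading holds: a fibril-dependent deficit becomes detectable on rotarod and pole descent after 3 months and by 6, and is still present at 7.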